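How would you count the virus genomes that start replicating in a plant cell? You can label them red or green and see how often cells show both colours. But the colours may contribute unequally, for unknown reasons. Assume equal shares, and you blame the shortage of two-colour cells on too few founders. The quantity you allowed to vary pays for the one you didn't.

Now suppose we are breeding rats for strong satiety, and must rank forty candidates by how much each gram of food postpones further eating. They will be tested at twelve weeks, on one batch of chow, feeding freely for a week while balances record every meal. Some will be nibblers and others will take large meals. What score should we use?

We again want one quantity from an observation with several contributors. Freeze the others wrongly, and our estimate must make up the difference. The waiting time is our count of two-colour cells. Dividing it by meal size freezes both earlier food and baseline waiting at zero. One gram eaten on top of two fills a rat as much as three eaten from empty, yet scores triple for the same wait. We could end up breeding nibblers.

The virologist can estimate the share directly from cell counts, but our hidden contents need a model. Add each meal to what remains, and let fullness x drain at k√x, a rule that comes from feeding physiology. Choose one k that best predicts held-out intervals. Then regress light-phase intervals on meal-end fullness, with a free intercept, in a mixed model with a slope for each rat. Rank by those slopes, and check that the ranking survives k values 0.5 and 1.5 times as large.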